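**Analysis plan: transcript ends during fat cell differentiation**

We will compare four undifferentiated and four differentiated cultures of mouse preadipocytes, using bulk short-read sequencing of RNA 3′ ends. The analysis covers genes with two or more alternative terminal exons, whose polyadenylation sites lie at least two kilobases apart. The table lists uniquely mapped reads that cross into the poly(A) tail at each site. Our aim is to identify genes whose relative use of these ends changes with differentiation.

These data arise when a library captures the end of each RNA molecule and the read is tallied at the site where its tail begins. Every entry is therefore an observed count for one site.

Conventional RNA-seq differs because a read from a shared exon may belong to several isoforms. The resulting estimates carry extra variance, and dividing them by a resampling overdispersion benefits edgeR, limma and DEXSeq, although satuRn should still get raw estimates. Here the sites are far apart and each read marks just one. We will therefore analyze the counts without division.

We will build a DGEList with one row per site and its gene identifier, using edgeR 4.6 or newer and limma 3.64 or newer. After filterByExpr and normLibSizes, we will fit glmQLFit and apply diffSplice to the differentiation coefficient. We will report topSplice t-tests for sites and Simes P-values for genes at a 5% false discovery rate.

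Because laboratories disagree on how well usage tests perform, we will check for a smooth dispersion trend and site-level P-values that are evenly spread apart from a peak near zero.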